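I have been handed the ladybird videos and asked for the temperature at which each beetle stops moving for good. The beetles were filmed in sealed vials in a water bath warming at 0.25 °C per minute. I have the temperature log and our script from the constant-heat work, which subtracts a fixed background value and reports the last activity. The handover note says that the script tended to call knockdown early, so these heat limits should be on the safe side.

I can't assume that the early bias carries over. The script misses faint twitches, but warming water may add bubbles that its old threshold never allowed for, and one false detection after coma makes the endpoint late. Overestimation is therefore likelier here. The error equals ramp rate times timing error, so eight minutes late would add 2 °C. The evidence is thin and the cause inferred, so I'll check. I'll reset the threshold using dead beetles filmed through a whole ramp, hand-score some of every group, and calculate automated minus manual limits.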